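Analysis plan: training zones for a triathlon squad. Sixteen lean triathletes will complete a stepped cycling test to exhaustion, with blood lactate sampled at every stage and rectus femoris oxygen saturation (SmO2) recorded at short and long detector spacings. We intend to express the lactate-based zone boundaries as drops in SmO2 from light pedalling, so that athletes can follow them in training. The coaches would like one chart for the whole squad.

A common chart assumes that a given drop means the same thing in every athlete, so that assumption will be examined first. Among lean athletes cycling to exhaustion, rectus femoris SmO2 drops less in those with thicker overlying fat. A squad-average target could therefore push those athletes too hard. Agreement between spacings will not count as validation, because both can carry the same bias.

Before testing, we will measure fat at everyone's probe site with calipers. We will calculate light-pedalling SmO2 minus exhaustion SmO2 and plot it against thickness, reporting the slope and its confidence interval. Comparisons will stay within sex and similar fitness where possible, since these may contribute real differences in desaturation.

If drops get smaller with thickness, we will first try adjusting for it or grouping athletes of similar thickness, then check whether their drops at the lactate boundaries line up. A flat relation will support pooling only if it is tightly estimated. Until those checks support a shared chart, each athlete will train to zones drawn from their own test.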